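**Background.** A yeast geneticist would naturally assume that a mutant with extra autophagy accumulates more of an enzyme activated by that process. In rich medium it may not, probably because rapid division keeps sharing the enzyme among daughters. Arresting division exposes the difference.

Likewise, histones newly laid down at a repaired DNA break should bring a telltale acetyl mark. Its level can stay flat, probably because enzymes strip it off, and inhibiting them reveals a passing rise. Both assays record only the balance of gain and loss.

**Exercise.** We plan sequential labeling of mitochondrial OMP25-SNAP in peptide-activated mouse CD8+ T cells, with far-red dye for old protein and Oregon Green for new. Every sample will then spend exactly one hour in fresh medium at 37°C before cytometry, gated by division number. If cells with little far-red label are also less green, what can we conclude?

**Solution.** This reading is another balance, taken after an hour of possible loss, so a low value could mean either less made or more removed. Green protein replaces the enzyme and the acetyl mark, while mitophagy replaces dilution and erasure. Cells with little old label clear new label fastest, so equal timing still understates their synthesis. We could conclude only that they hold less signal at one hour.

To compare synthesis, wash cold, skip the warm hour and acquire immediately. Run the incubation separately as a degradation chase, with 20 nM bafilomycin A or vehicle, reading at 30, 60 and 120 minutes. Subtract time-matched tag-negative fluorescence and divide by each subset's starting value. A gap that opens only during the chase, and narrows with bafilomycin, indicates clearance.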